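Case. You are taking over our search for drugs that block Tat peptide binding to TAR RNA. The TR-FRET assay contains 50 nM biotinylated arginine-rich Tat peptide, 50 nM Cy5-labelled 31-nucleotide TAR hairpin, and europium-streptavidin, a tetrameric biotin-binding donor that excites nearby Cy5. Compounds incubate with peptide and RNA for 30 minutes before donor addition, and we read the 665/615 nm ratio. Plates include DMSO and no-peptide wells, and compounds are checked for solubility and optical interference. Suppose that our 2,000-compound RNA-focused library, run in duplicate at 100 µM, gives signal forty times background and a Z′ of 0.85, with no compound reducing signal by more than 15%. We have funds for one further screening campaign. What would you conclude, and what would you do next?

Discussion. The screen could mean that the library contains no inhibitors. However, 2,000 RNA-focused compounds at 100 µM should include cationic molecules and intercalators that disturb an arginine-rich peptide binding RNA, even nonspecifically. The absence of even these hits raises doubt about whether the signal can be competed.

Noise is an unlikely explanation given the duplicates and Z′, and solubility and optical interference were checked. Yet the Z′ compares wells with and without peptide. It shows that an absent complex is detectable, without showing that an inhibitor can remove one.

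Both partners at 50 nM may be well above their dissociation constant, which would blunt competition. That could contribute, although compounds are in 2,000-fold excess and reasonably good binders should still register.

The complex being read also differs from the one the compounds first encounter. Streptavidin can gather up to four peptides into a highly cationic cluster. TAR has one principal Tat site at its bulge, but its loop and backbone offer further electrostatic contacts, so neighbouring peptides could hold the RNA whenever one lets go. The resulting avidity could overwhelm a compound that readily displaces a single peptide. Preincubation offers little protection, because reversible binding re-equilibrates after donor addition. Clustering would also fit the very large, steady signal.

An assay insensitive to competition is therefore more likely than an empty library. Avidity is the leading suspect, although these data do not establish it.

The remaining campaign should wait for a small rebuild using peptide labelled directly with one europium chelate, with both partners near or below their measured dissociation constant as signal permits. Unlabelled Tat peptide and neomycin, a known TAR ligand, should then be titrated in the old and new formats side by side. Much stronger displacement in the new format would show that the original screen could have missed inhibitors. Once both compete at sensible concentrations, the funds should go to rescreening the same library in the monovalent assay, even if its signal window is considerably smaller.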